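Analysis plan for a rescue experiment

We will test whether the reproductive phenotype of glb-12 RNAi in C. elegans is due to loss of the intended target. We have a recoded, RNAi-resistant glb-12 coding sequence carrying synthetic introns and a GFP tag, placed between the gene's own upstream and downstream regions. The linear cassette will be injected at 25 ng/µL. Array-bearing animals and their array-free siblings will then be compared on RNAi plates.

We will co-inject the native glb-12 introns as three purified PCR fragments, each at 2–6 ng/µL, covering intron 1, introns 2 and 3, and intron 4. This requires no recloning. Without native introns, these flanks do not drive somatic gonad expression, even with synthetic introns present, and an unexpressed transgene could be misread as a protein that cannot rescue. Because the fragments' effect has not been quantified, we will inspect at least ten animals from several lines and interpret rescue only where GFP is visible in the somatic gonad.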